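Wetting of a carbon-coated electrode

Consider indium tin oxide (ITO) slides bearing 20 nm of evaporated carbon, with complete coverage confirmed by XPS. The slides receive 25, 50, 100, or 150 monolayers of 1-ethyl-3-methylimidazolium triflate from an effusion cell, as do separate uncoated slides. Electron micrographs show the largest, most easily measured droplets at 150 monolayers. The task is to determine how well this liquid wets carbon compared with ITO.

Inspect the coating again after deposition, because the liquid can lift or displace carbon that XPS once showed to be complete. With this triflate, expect openings by about 100 monolayers. Image between droplets at 20,000–100,000×, looking for ITO grains and retracted carbon, and check suspect patches by AFM for steps near 20 nm. Compare the surfaces only at a shared dose that leaves the carbon intact, perhaps 50 monolayers, away from coating edges. Opened regions probably understate carbon's wettability. These dose limits rest on qualitative evidence, so let your images decide.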